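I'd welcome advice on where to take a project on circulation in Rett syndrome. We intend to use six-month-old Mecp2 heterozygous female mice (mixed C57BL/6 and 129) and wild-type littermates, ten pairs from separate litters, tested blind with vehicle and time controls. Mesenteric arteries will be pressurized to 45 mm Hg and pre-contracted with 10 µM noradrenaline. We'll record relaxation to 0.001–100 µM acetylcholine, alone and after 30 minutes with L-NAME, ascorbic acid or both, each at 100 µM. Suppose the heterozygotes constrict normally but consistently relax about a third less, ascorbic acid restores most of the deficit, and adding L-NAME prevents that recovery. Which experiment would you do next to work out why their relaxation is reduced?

My first question is whether the deficit belongs to Mecp2, since C57BL/6 and 129 alleles can affect vascular reactivity. To create a consistent one-third loss, influential alleles would have to track the mutation across ten litters. Unlinked alleles segregate independently among littermates, so they mainly add scatter. The region flanking Mecp2 does travel with it, but would need to contain a strong vascular variant acting in a single copy. That is much less likely than an effect of the mutation, so I wouldn't delay for backcrossing.

Then I wonder how much to read into ascorbate. Normal constriction argues against generally damaged vessels, and a rescue within 30 minutes that L-NAME prevents points to a reversible shortage of nitric oxide signalling. However, superoxide reacts with nitric oxide far faster than with ascorbate, so 100 µM may not work by direct scavenging alone. It could also preserve tetrahydrobiopterin, the cofactor that keeps endothelial nitric oxide synthase (eNOS) making nitric oxide instead of superoxide. This leaves an oxidative explanation standing, but gives me two versions to separate: nitric oxide is made and then destroyed, or the enzyme itself is uncoupled.

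I would therefore next measure superoxide and identify its source in mesenteric arteries from both genotypes. I'd use dihydroethidium, ideally with HPLC measurement of 2-hydroxyethidium, comparing vehicle, PEG-superoxide dismutase, L-NAME and an NADPH oxidase inhibitor. I expect more superoxide in the heterozygotes. A fall with L-NAME would implicate uncoupled eNOS, whereas a fall only with the oxidase inhibitor would implicate NADPH oxidase. In parallel vessels, I'd test whether PEG-superoxide dismutase or sepiapterin, a tetrahydrobiopterin precursor, restores acetylcholine relaxation, and run a sodium nitroprusside curve to check the smooth muscle's response. Spare tissue can go to eNOS abundance. My working explanation is that oxidative stress reduces the availability of endothelial nitric oxide.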